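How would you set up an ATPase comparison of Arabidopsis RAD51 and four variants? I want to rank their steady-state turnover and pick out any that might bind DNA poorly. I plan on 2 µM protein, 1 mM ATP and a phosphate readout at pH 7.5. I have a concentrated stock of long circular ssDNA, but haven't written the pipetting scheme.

Best answer: Your open choice is how strongly to stimulate the reaction. People tend to choose the maximum, but a strong push can disrupt the very process it is meant to help. When doxorubicin is loaded into surfactant vesicles, a hot incubation traps less than one at room temperature, probably because the gradient that pulls the drug inward leaks away.

Flooding your protein with DNA could be the equivalent of that heat. If wild type suffered most, your ranking would flatter the variants.

With human RAD51, going past the ssDNA optimum lowers activity and can mask a deficit approaching twofold. The plant protein might plateau instead, so check. Give every protein 0, 2, 4, 6, 8, 12, 20 and 60 µM nucleotides, with 6 µM, or three per protomer, as the provisional comparison point. Rank them by peak height. For any whose peak needs more DNA than wild type's, confirm the protein concentration and follow up with a direct binding measurement.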